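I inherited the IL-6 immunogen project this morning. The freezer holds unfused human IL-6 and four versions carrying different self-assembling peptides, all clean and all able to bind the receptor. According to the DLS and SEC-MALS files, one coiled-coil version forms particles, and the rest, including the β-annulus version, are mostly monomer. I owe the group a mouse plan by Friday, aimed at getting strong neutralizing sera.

Normally I would advance only the particles, but that could throw away my best immunogen. An apparently monomeric fusion can still raise much better antibodies than the plain antigen, so all four stay eligible. I will look for slightly slower receptor dissociation over about six SPR repeats and, if mice allow, longer lymph node retention through 72 hours. Neither is a proven predictor, so I will use them only to set priorities. My plan will include apparent monomers regardless, and neutralization relative to unfused IL-6, at equal dose and adjuvant, will settle it.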